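A microbiologist who grows colonies from a ground-up lymph node naturally assumes that the bacteria were in its immune tissue. But the dissected node includes a capsule and attached vessels, where bacteria also lodge. Establishing entry takes stained sections, counted compartment by compartment.

A microscopist following surface receptors by their flickering fluorescence faces a similar difficulty. The focus is far deeper than the membrane, so receptors moving inside the cell contribute and may be counted as surface ones. Both measurements credit a structure with its neighbours' contents. Consider a case from simulation.

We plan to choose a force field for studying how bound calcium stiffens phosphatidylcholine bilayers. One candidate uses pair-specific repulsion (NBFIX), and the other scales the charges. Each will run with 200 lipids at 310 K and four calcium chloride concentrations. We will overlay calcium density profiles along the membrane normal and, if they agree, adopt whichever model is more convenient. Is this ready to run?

The plan lets position stand for attachment, and a region containing both attached and unattached material overstates the first. A slice through the headgroups resembles the whole node or the deep focus: it holds calcium touching lipids together with calcium still surrounded by water. NBFIX suppresses direct contact while letting ions remain at that depth. On phosphatidylcholine it can therefore match the scaled-charge profile while binding far fewer ions, and we might adopt a model lacking much of the binding we mean to study.

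Change the analysis before running. In each frame, count ions within 0.325 nm of any phosphate or carbonyl oxygen, taking each ion once. Average, divide by the lipids in both leaflets, and plot against bulk concentration, estimated as 55.5 M times the ion-to-water ratio farthest from the membrane. If phosphatidylserine is added later, include its carboxylate oxygens and compare afresh, because NBFIX need not bind less there.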